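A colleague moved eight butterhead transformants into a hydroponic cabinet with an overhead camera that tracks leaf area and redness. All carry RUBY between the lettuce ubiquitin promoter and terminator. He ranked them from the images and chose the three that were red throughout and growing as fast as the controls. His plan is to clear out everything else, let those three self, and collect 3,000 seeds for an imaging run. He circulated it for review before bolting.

The forecast should be 0–150 seeds in total. Uniformly deep red lettuce with this cassette tends to give only 0–50 selfed seeds per plant, apparently because it is male sterile. Neither a normal growth curve nor yellow pollen rules that out, so the camera has picked the plants most at risk.

He should keep at least twice the lines he needs, including patchy ones, which usually set seed and can produce fully red offspring. Above all, he should start successive sowings of wild type now. As soon as the first red plant flowers, he should wipe wild-type pollen onto its stigmas, tag the heads, and pick them about two weeks later, leaving others to self. Even then he should expect tens of progeny per line and book the imaging run only after counting filled seed.

If thousands are essential and pink is detectable, the weaker Arabidopsis ubiquitin 10 promoter with the pea RBCS terminator is a better choice. These expectations rest on limited evidence, so he should compare tagged and untagged heads in his cabinet.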